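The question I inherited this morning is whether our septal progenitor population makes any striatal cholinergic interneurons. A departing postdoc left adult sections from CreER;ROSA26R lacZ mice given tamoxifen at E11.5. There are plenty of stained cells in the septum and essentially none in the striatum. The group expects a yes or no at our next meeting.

These slides only justify "none detected with this driver, pulse and reporter." Cholinergic interneurons are born early, and an E11.5 dose could miss their progenitors. So I'll start by comparing daily pulses from E8.5 onward, confirming Cre activity, and checking the driver for a neomycin cassette that needs removing. Recombination takes priority because most adult forebrain neurons do stain with ROSA26R under a good driver.

Still, broad staining doesn't validate it in cholinergic cells. There are qualitative signs that it fails to reveal some neurons of the Fgf8-CreER and Fgf17-CreER lineages, even before birth. The reason is unknown and labs' results are inconsistent, so I have to look for myself.

I'll run Tau-lox-STOP-lox-mGFP-IRES-nLacZ litters, which won't show progenitors, alongside ROSA26R litters, holding tamoxifen and section levels constant at E18.5. Extra striatal label with Tau would implicate the reporter. At six weeks I'll co-stain Tau brains for ChAT. Dividing double-positive cells by all ChAT-positive cells gives our labeled share, which could be large even with sparse label, since these interneurons are rare.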